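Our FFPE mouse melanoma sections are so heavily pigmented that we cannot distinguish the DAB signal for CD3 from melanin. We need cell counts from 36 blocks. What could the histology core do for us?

Ask the core to repeat CD3 on fresh sections with alkaline phosphatase detection and a red chromogen, such as Fast Red, plus light hematoxylin. This is routine for melanoma and usually works with your existing antibody and retrieval.

Pilot it on two or three of the darkest blocks, with spleen and a no-primary control. Then stain all 36 together, scan, and count cells per mm² of viable tumor in QuPath. Check the mounting protocol, since some reds dissolve in alcohol.

If pigment still hides cells, they can bleach with warm dilute hydrogen peroxide before staining, after confirming that CD3 staining survives. If you must use the existing DAB slides, an Azure B counterstain turns melanin blue-green while leaving DAB brown.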